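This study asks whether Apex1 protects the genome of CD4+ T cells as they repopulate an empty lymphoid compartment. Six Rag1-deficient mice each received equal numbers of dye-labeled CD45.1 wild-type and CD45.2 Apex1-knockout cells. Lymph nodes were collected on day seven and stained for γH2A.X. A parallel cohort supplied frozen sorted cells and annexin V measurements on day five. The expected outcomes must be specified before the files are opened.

The primary endpoint is knockout median γH2A.X intensity divided by wild-type intensity within each host. We predict a ratio below one. Healthy proliferating T cells stain strongly, whereas knockouts cycle less and lack the incision that turns abasic sites into breaks. Scoring brightness as damage would therefore misrank the genotypes.

We will assess damage separately with an aldehyde-reactive probe. Dimmer knockouts with more abasic sites and annexin V binding will be classified as having failed repair. Because findings differ among laboratories, we will check the direction with a two-sided test.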